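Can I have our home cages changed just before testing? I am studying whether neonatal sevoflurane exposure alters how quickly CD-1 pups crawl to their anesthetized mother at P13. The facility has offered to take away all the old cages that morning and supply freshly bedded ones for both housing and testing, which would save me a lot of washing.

Collect the old bedding first, and label it by litter. In a freshly bedded cage, most P13 pups may freeze despite their mother's smell, leaving exposed and control animals looking equally slow.

Every trial in a standard cage needs 30 cc of that litter's soiled bedding stirred evenly through 100 cc of clean corncob, so eight pups need 240 cc saved. Empty, clean and dry the cage before each new portion. This recipe rests on limited experience, so verify that most of your untreated CD-1 pups approach on it.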